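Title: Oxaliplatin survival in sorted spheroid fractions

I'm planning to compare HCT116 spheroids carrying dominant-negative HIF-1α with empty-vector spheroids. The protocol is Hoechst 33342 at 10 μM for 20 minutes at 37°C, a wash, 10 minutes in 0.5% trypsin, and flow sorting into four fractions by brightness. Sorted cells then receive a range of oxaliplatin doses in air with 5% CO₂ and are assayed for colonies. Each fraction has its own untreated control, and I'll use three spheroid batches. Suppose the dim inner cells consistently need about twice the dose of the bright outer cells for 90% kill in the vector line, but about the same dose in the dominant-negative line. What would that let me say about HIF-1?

Hoechst brightness reports how near the surface a cell sat, and each fraction's untreated control corrects for plating efficiency. Inner cells reoxygenate during sorting, and HIF-1α decays within minutes, so could their resistance fade before treatment? Some might, but downstream proteins and cell-cycle changes last hours or longer. Fading would also shrink the gap, and your vector cells still show a twofold difference after the same handling.

Provided the gap closes because the dominant-negative inner cells become more sensitive, as your dose curves will show, you can say that HIF-1 activity is needed for most or all of the inner cells' roughly twofold oxaliplatin resistance, and that this protection outlasts their removal from the spheroid.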